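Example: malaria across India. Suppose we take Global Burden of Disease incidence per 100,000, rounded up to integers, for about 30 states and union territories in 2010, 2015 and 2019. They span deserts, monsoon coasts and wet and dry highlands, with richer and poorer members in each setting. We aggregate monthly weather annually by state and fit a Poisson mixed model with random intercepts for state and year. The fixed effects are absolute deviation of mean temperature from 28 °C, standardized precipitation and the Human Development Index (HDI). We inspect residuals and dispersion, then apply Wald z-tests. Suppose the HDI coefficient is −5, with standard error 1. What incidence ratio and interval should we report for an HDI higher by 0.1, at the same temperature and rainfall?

Infections become surveillance records, then modelled burden estimates, then rounded rates, so the result describes estimated incidence. Rounding up adds less than one case per 100,000, which matters only where malaria is nearly absent. Because these rates are not raw counts, Poisson variance is not guaranteed, but the planned dispersion check addresses that. Substantial excess variation would require refitting, for example with a negative binomial model, before accepting the standard error.

The regression then divides variation among weather, development, state and year. Strong correlation between HDI and climate could make that division unstable. However, each climatic setting includes richer and poorer states, providing the contrast needed to separate them. Any remaining correlation is already reflected in the standard error, which is only a fifth of the coefficient's magnitude.

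Finally, the log link converts a 0.1 increase into a log ratio of −0.5, with standard error 0.1 and 95% Wald limits of −0.696 and −0.304. With satisfactory diagnostics, the incidence ratio to report is 0.61, with a 95% confidence interval of 0.50 to 0.74. This is an association with about 39% lower estimated incidence (26% to 50% lower) at the same temperature and rainfall, conditional on the state and year effects.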